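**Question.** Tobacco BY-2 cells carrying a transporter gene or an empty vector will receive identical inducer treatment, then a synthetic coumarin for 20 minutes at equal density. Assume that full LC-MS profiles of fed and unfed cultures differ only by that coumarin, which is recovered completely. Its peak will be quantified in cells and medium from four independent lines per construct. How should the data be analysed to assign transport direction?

**Model answer.** Side effects of the inducer are the obvious worry, but both groups receive the same treatment.

A subtler issue is that one molecular species represents the whole amount, which fails whenever some of the target exists in an undetected form. An antibody specific to one fly species' marker, for instance, misses hybrid germ cells that express only the other species' version. In cells that rapidly conjugate a coumarin, an exporter can even mimic an importer, by raising the free pool while emptying the larger conjugated one.

That requires appreciable metabolism. Here feeding produces no derivatives and the parent accounts for the dose, so the parent is the total.

Convert its peaks to moles in cells (C) and medium (M), and compare C/(C + M) between constructs, treating lines as replicates. Lower retention with more in the medium supports export, and the reverse supports import.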